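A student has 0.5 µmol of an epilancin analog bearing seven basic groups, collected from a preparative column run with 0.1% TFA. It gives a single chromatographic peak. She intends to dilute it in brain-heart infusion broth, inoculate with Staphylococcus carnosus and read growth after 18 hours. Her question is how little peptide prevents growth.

Charge balance requires an anion for each protonated group, so her sample carries roughly 3.5 µmol of trifluoroacetate. Drying removes only free acid. The remaining salt can inflate epilancin MICs without itself affecting bacteria, although the mechanism and magnitude remain uncertain.

Removal therefore requires protonating it to volatile TFA. Since 2 mM HCl supplies 2 µmol per mL, one equivalent is 0.5 × 7 ÷ 2 = 1.75 mL. She should lyophilize from 3.5 mL, a twofold excess, at least three times, and then dissolve in water, quantify and assay.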